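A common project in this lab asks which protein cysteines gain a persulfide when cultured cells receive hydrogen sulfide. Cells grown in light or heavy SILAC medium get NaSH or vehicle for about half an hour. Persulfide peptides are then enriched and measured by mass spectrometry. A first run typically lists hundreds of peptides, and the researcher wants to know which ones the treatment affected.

Untreated cells already contain many persulfides, so only treated-to-vehicle ratios can show induction.

1. Pilot NaSH against vehicle in your own cells and assay. A brief pulse can leave almost no sites measurably increased, even where polysulfide or hours of slow-release donor raises most.
2. Include 200 μM Na₂S₄ for 30 minutes. Unlike sulfide, this polysulfide directly modifies reduced thiols, so it tests whether you can detect an increase.
3. Divide each ratio by the median ratio of non-cysteine peptides in the unenriched input. Centering the eluate would erase a widespread response.
4. Compare distributions, because a flat one alone is ambiguous. Flat NaSH beside shifted polysulfide supports no detectable induction. If both are flat, troubleshoot reagents, enrichment, and normalization.
5. Check a flat result by measuring total persulfidation in identically treated cells. The site-level evidence comes from one cell line, and labs disagree. Sulfide salts can clearly raise total signal in other cells over 1 to 24 hours, and the reason for the difference is untested.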